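Brighter wells might suggest that an anti-androgen makes hormone-deprived prostate cancer cells multiply. In fact, the viability dye resazurin can give more fluorescence while cell number stays flat, apparently because each treated cell converts more of it.

Likewise, blue light used to switch on a protein can mimic signalling by dimming one colour of a luminescent sensor, possibly because illuminated substrate alters the enzyme. Each intervention changes how much signal a given amount of biology yields.

**Worked case**

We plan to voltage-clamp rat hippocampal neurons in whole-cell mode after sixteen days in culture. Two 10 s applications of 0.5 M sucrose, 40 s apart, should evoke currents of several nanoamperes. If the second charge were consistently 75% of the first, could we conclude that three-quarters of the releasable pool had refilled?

That inference assumes that the stimulus leaves signal yield untouched, since any change would be counted as biology. Here the yield is charge per vesicle, corresponding to fluorescence per cell or light per enzyme. It falls when poorer electrical access reduces driving force, so refilling could exceed 75%. Consistency is no defence, because artifacts can be consistent too.

Sucrose itself can raise access resistance about twofold by the second application, an estimate needing local confirmation. Measure it about 100 ms before each application, as a 5 mV hyperpolarizing step divided by peak capacitive current. Report 75% as relative recovery at 40 s, suitable for comparing similarly recorded groups, and leave the fraction refilled unclaimed.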